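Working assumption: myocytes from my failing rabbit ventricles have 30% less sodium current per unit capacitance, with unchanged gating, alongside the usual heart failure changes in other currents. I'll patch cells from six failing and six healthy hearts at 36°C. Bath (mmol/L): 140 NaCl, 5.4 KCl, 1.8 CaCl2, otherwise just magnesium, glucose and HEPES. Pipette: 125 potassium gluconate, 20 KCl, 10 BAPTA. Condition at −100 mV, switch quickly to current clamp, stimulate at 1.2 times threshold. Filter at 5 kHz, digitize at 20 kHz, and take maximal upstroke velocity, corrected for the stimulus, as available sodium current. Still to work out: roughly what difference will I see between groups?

In an isolated cell, stimulus-corrected dV/dt equals net inward current per unit capacitance. Conditioning at −100 mV makes nearly all sodium channels available in both groups, so healthy cells should reach roughly 300–400 V/s, equivalent to 300–400 pA/pF.

Could unblocked L-type calcium current or transient outward current distort this? Maximal velocity comes within a few tenths of a millisecond of takeoff, when both have barely activated. Even their full peaks are only roughly 5–20 pA/pF, so heart failure changes in them should shift velocity by around a percent or less. No blockers are needed.

The difference will therefore reflect sodium current, although the scaling is a little less than proportional, because a slower upstroke gives the remaining channels longer to open before the driving force falls. I'll compare means by heart, with six per group.

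I expect maximal upstroke velocity to be roughly 20–25% lower in failing cells, for example about 270 V/s against 350 V/s.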